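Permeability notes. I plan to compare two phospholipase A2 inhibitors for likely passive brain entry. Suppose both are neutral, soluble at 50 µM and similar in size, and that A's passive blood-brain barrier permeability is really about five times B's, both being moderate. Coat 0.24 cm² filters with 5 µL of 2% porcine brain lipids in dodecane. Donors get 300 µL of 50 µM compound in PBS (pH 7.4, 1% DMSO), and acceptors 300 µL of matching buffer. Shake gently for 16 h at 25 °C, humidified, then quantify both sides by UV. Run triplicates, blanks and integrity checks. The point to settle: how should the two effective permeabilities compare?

A should show a clearly higher effective permeability than B, probably by severalfold, although the ratio need not be exactly five.

Could the artificial membrane reverse the order? Brain lipid in dodecane is not an endothelium, but passage through either depends largely on leaving water and entering a lipid phase. A reversal would require a more than fivefold bias in B's favour. These compounds are both neutral, dissolved and similar in size, so the usual sources of such a bias are absent. Missing transporters are irrelevant to a passive comparison, and both compounds see the same membrane, DMSO and temperature. At moderate permeability, with shaking, the unstirred water layer should not erase the difference.

The timing is also suitable. For illustrative permeabilities of 10 × 10⁻⁶ and 2 × 10⁻⁶ cm/s, the acceptors would reach roughly 60% and 17% of equilibrium in 16 h, or about 15 and 4 µM. I will calculate permeability with the logarithmic approach-to-equilibrium equation, using both compartments to allow for membrane retention, and expect A to rank as the better candidate for passive brain entry.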